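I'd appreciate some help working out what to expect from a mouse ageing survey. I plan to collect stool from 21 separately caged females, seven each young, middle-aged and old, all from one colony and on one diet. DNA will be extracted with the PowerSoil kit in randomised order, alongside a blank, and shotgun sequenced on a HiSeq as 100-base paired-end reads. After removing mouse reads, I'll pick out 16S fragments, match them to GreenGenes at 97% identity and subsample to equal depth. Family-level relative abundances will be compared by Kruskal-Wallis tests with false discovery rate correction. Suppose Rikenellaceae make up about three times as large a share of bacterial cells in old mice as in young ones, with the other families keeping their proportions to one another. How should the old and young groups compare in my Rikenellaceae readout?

Your readout counts 16S gene fragments, so each family's share is its share of cells weighted by its gene copies per cell and how readily its DNA is extracted and classified. Shotgun sequencing avoids the bias of 16S-specific primers, and family level is a reasonable resolution for 100-base reads.

Could the marker itself create or hide an age difference? Copy number varies among gut bacteria, and Rikenellaceae tend to carry fewer copies than many Firmicutes, so their absolute percentage may read low. To distort the comparison substantially, though, that weighting would have to change with age. The same weighting applies to both groups here, and because the other families keep their proportions, the background's average copy number stays the same too.

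As a rough illustration, suppose Rikenellaceae yield half as many reads per cell as everything else. A true rise from 5% to 15% of cells would appear as 2.6% to 8.1% of reads, or about 3.2-fold. Even that sizeable bias barely alters the ratio. Randomised extraction and subsampling to equal depth should not favour either group.

Whether the difference survives false discovery rate correction with seven mice per group depends on how much individuals vary, but the expected effect is clear. Your old mice should show roughly three times the Rikenellaceae relative abundance of the young ones, with the other families all slightly lower in proportion.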